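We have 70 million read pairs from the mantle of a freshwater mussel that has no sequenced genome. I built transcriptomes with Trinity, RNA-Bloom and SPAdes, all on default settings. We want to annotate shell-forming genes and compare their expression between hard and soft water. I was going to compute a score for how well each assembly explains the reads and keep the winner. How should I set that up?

Your candidates come from assemblers that different scores favor, so picking one score largely picks the winner. RSEM-EVAL leans toward Trinity and RNA-Bloom because it follows completeness, and its size penalty lets duplicates and misassemblies through. TransRate leans toward SPAdes and overlooks fragmentation. This varies between labs, so check by running both with identical reads and a 200-base contig minimum.

If they disagree, use complete BUSCOs and proteins nearly spanned by single contigs to eliminate fragmented or incomplete candidates. Among comparably complete survivors, keep the one with the lowest duplicated BUSCO and uncovered-base fractions.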